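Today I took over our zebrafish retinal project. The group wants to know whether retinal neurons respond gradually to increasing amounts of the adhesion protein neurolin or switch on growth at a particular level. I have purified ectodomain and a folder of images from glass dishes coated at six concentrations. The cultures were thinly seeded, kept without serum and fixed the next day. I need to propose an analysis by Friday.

The natural first move is to fit axon length against coating concentration. But the dish itself may support enough growth to bury a threshold, apparently through proteins the cells deposit. Thin seeding and one serum-free day do not rule that out. Experience elsewhere is inconsistent, so I should test our fish cells on uncoated glass, with laminin alongside.

My proposal will center on eliminating that background with polyethylene glycol (PEG). I will use PEG-silane between hexagonally arranged 5 nm gold dots, then give the dots nickel-loaded thiol-nitrilotriacetic acid linkers. Our neurolin needs a membrane-proximal His tag to point the right way. It goes on at 1 µg/mL in PBS overnight at 4°C, followed by five washes of 15 minutes.

Spacing d, in nanometers, becomes my dose: 1.155 × 10⁶/d² molecules/µm² if each dot holds one. I will work downward from roughly native density until attachment fails, sampling closely around abrupt changes. Attachment and length get separate curves, and I will believe neither unless PEG without neurolin stays clear throughout.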